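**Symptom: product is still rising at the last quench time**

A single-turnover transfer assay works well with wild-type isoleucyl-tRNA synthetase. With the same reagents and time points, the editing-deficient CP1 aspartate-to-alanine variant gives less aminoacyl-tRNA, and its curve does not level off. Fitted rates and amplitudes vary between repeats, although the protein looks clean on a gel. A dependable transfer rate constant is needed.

**Likely cause**

The time course may be too short for the variant. This editing-site substitution can slow synthesis severalfold despite being remote from the synthetic site. Normal transfer in the equivalent E. coli mutant is no guarantee for other orthologues. Without a plateau, the fit cannot reliably separate a low rate from a low amplitude.

**Remedy**

1. Lower the expected rate before blaming the preparation. Start at one third of wild type for a eukaryote-like bacterial enzyme. For other orthologues, allow for anything between unchanged and about fivefold slower.
2. Calculate the wild-type half-life as 0.693/k.
3. Form the adenylate on the variant, then mix with limiting labelled tRNA. Quench one sample at three wild-type half-lives and another at about forty.
4. Subtract background from each and divide the first by the second. This fraction, f, is about 0.88 when transfer is unaffected and about 0.5 when it is three times slower.
5. Obtain a provisional rate from k = −ln(1 − f)/t, where t is the earlier time.
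6. Collect new points at 0.25, 0.5, 1, 2 and 4 half-lives of the variant. A provisional 3 s⁻¹ calls for about 60, 120, 230, 460 and 900 ms.
7. Fit y = y₀ + A(1 − exp(−kt)), including the endpoint, and make sure that product has levelled off.
8. Repeat with twice the enzyme. If k rises, binding is contributing, and you need a higher enzyme concentration.

**Cautions**

Slow steady-state charging is only a warning, since it may reflect product release. To assess amino acid discrimination, measure isoleucine and valine in the same variant. The one-third estimate rests on a single orthologue, so let your pilot overrule it. Never use it to rescale data, or extend it to other substitutions or synthetases.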